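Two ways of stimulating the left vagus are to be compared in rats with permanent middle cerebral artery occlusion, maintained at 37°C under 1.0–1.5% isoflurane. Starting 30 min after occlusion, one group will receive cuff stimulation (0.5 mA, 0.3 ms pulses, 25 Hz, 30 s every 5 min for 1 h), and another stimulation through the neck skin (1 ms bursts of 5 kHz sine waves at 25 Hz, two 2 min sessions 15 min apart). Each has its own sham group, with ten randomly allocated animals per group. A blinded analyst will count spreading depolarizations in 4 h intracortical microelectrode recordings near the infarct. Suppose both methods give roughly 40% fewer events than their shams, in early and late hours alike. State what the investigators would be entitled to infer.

If this result later proved misleading, I would look first at what the electrode was sitting in. Tissue absorbed into the infarct stops generating repeated depolarizations, so a lower count could conceal worse injury. However, both treatments would have to kill the recording site preferentially, and you would expect persistent DC shifts and a gap that widens with time. A steady reduction in early and late hours fits that poorly.

Next I would consider something that accompanies real stimulation but not sham, such as altered blood pressure or extra isoflurane given because the neck twitches. Isoflurane does suppress depolarizations, but a 40% reduction lasting hours would need a sustained, systematic difference in both experiments. That is unlikely within this dosing range, and the anesthetic records can confirm it. Brief hypotension would tend to increase events.

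The shams also cannot show which nerves carry the effect, because current through the skin recruits cutaneous nerves and muscle too. Agreement with direct cuff stimulation makes a shared vagal route the simplest explanation, although proving it would take nerve block or transection.

Provided the differences are statistically secure, the investigators can infer that each method reduces peri-infarct spreading depolarizations by roughly 40% in this anesthetized model, and that the effect outlasts stimulation through the rest of the recording. The noninvasive method thus appears to have an effect of similar size. Ten animals per group cannot establish close equivalence, and these counts alone do not demonstrate smaller infarcts or better recovery.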